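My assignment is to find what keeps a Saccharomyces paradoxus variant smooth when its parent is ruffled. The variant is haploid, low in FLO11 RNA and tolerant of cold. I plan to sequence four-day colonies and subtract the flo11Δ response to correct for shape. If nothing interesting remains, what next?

That subtraction trusts a knockout to remove one thing, but parts with several duties take them all away at once. Removing the protein TDP43's aromatic residues makes droplets look necessary for splicing, because some of those residues help splicing independently.

In S. cerevisiae, flo11Δ alters many genes, including its own regulators, probably through feedback. If that holds here, my low-FLO11 variant may share the response, and I'd be subtracting possible causes of smoothness as its effects.

Flattening alone can barely change expression, so I'd redo the correction with a smooth mutant that keeps FLO11 expressed. I'd make two cis3Δ isolates, verify both properties in this species, and sequence them beside the other strains. The quietest equally smooth mutant would set the shape estimate, and changes shared only with flo11Δ would go back on my list.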